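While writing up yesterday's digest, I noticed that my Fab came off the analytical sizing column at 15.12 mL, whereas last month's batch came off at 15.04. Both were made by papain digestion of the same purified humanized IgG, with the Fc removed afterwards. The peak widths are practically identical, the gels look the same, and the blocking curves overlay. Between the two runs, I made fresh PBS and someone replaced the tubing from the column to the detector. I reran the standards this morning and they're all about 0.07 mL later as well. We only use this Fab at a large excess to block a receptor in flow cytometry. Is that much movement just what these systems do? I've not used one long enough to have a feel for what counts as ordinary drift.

Yes, that's ordinary. A shift of 0.08 mL is about 0.5% of the elution volume, and movement of around 0.1 mL between months is common on a column this size.

Your standards settle it, because they moved by 0.07 mL too, leaving the Fab essentially where it was relative to them. The new tubing is the likely cause, since a longer or wider piece delays every peak equally. Just 35 cm of extra 0.5 mm bore tubing would account for it.

With matching peak widths, gels and blocking curves, you can use this batch as planned. Record the tubing change and take today's standards as your new baseline. In future, I'd only investigate if the Fab moved clearly relative to the standards, broadened or grew a shoulder.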